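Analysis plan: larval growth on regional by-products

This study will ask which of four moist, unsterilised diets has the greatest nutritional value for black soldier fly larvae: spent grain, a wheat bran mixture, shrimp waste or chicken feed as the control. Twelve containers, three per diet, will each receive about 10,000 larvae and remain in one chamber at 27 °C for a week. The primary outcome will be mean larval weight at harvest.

A direct ranking of harvest weights would assign every difference to nutrition, although the larvae may have grown at very different temperatures. At this scale, core temperatures on different diets can separate by upwards of 20 °C around the third day and largely converge by the seventh. Chamber records and final readings can both miss this.

Measurements. We will record the core and edge temperature of every container, and the chamber temperature, daily from day zero. We will also weigh a larval sample daily and note where larvae congregate, because the core may not represent their exposure.

Primary analysis. Each container's temperature curve will be displayed beside its growth curve. For every day, we will compare temperature differences among diets with those among replicates. Where the former are no larger, we will compare weights conventionally, with the container as the unit. Where they are larger, the estimate will be labelled the combined effect of diet and diet-generated conditions. If a container has only a final reading, we will state that its earlier temperatures are unknown.

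Interpretation. The curves can show that temperatures differed, but cannot show why growth did. Heat stunting on spent grain remains a hypothesis, since fibre could trap heat and independently limit digestion. Shrimp waste barely warms, so if our readings confirm that, poor growth on it will not be ascribed to overheating.

Follow-up. If curves diverge, we will rear each diet cooled and uncooled, holding ration, moisture and density constant. We will confirm matching curves among cooled containers, count survivors and make comparisons within each diet. Improvement beyond replicate variation will implicate overheating, and persistently poor growth will indicate that heat alone is insufficient to explain it. This is an exploratory step without proven reliability, as cooling may change pH and microbial decomposition too.

Reporting rule. We will publish growth for all four diets and omit the nutritional ranking wherever temperature histories diverge.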